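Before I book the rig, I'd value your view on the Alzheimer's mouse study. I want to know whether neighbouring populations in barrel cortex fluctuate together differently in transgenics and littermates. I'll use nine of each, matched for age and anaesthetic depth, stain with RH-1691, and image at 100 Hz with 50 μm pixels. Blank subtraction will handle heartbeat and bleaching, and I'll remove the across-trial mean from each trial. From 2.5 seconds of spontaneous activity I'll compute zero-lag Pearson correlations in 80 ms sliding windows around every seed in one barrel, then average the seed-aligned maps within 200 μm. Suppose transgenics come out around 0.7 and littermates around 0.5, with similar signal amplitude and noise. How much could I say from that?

With only eight frames per window, my first concern is that any two smoothly changing traces can correlate strongly. However, independent traces give negative values as often as positive ones, so averaging signed correlations over windows and trials drives them towards zero. A sustained 0.5 or 0.7 needs a shared signal. A common stimulus response could supply one, but you are analysing spontaneous activity and removing the across-trial mean. Larger fluctuations could also raise correlations by improving signal-to-noise, but going from 0.5 to 0.7 would take roughly 2.3 times the ratio of shared to independent variance. Similar amplitude and noise, assessed within those windows, argue against that.

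Light scatter and residual heartbeat also couple nearby pixels and probably raise both values. To explain the gap, though, they would have to differ substantially by genotype, which is unlikely with the same optics, blank correction and comparable noise.

I'd book the rig. If the difference holds across animals, you can say that neighbouring populations in barrel cortex fluctuate together more strongly in anaesthetised transgenics. Describe it as synchrony of population membrane potential, since RH-1691 mainly reports subthreshold activity in the upper layers. Plotting correlation against distance from the same maps will show whether the increase is local or part of broader synchrony.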